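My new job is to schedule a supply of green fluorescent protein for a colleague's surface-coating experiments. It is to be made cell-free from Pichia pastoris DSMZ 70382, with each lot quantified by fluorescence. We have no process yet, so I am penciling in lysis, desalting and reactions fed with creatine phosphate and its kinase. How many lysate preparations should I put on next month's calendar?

The count depends on yield, so I need to fix the recipe first. Creatine phosphate wins in gel-filtered lysate, but nothing here requires filtration. In crude lysate of this strain, fructose-1,6-bisphosphate makes roughly twice as much of this protein as creatine phosphate, and it needs no purchased kinase.

I will therefore skip desalting and use 35% lysate with 40 mM fructose-1,6-bisphosphate and 7.6 mM magnesium acetate. NAD stays out because it lowers yield. I will divide my colleague's requirement by the output of the first crude batch, round up, and book that many preparations.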